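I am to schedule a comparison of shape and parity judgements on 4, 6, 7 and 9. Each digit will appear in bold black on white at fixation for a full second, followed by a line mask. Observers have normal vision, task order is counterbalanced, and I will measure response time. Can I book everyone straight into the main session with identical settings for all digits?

Practice is the obvious worry, but counterbalancing spreads it over both tasks.

I do notice two groupings of a few items, one of which might collect an irrelevant advantage. Disease genes look unusually connected in networks partly because they cluster in functions with unusual connections. With masked digits, the equivalent is unequal visibility: if the best-hidden items share an answer, seeing nothing can point to it and flatter that task.

That requires trials on which nothing is seen. My digits stay up for a whole second before the mask, so all four will be plainly visible, and there is no unequal disappearance to correct. I'll keep identical settings, book the main sessions directly, and compare correct response times within observers.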